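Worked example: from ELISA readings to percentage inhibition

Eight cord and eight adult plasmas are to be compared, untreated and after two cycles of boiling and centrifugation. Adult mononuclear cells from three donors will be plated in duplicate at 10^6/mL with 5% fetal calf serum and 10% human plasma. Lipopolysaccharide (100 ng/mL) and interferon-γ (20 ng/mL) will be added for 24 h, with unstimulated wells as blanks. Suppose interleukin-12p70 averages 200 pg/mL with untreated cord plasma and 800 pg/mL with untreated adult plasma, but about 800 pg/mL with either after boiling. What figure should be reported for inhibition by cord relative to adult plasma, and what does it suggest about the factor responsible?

Inhibition is calculated from blank-corrected readings as 100 × (1 − cord/adult). If the conclusion later proved wrong despite good controls, the likeliest hidden step would be discarding the boiled pellet. Coagulating plasma proteins carry bound lipids and hormones with them, so a heat-stable inhibitor could disappear without being destroyed. This is plausible enough to limit the wording, although it leaves the arithmetic intact and still implicates the protein fraction.

Fetal calf serum could also supply regulatory factors, but it is present at 5% in every well. To mask the effect it would have to suppress production almost fully, which the fourfold difference excludes. It might alter the magnitude, but cannot readily explain a cord-specific loss that boiling reverses. The unchanged adult value also argues against boiling simply raising all responses, or adult plasma supplying a heat-labile enhancer.

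Taking the blanks as negligible, the figure to report is 100 × (1 − 200/800) = 75% inhibition, falling to about 0% after boiling. It should be calculated within each cell donor before averaging. The result suggests a heat-sensitive inhibitor in cord plasma, most likely a protein or something carried on one, rather than a free, heat-stable small molecule.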